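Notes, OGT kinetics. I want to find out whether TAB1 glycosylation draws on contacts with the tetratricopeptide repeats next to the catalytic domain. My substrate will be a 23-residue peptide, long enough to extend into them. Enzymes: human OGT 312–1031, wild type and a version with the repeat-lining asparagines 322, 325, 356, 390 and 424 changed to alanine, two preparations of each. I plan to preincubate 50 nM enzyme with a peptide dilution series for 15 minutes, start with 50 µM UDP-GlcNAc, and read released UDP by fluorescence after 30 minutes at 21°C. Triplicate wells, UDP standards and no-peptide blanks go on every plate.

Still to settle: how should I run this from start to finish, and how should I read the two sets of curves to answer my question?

I'll follow one enzyme molecule through the plate. For the first 15 minutes it sits with peptide but no donor, so it cannot consume substrate or make UDP. OGT normally binds donor first, but any early peptide binding is reversible and should sort itself out quickly. Forty-five minutes at 21°C is mild, although the mutant could be less stable. That would only matter if it lost activity during the run, which a time course would reveal.

Once donor arrives, the enzyme starts turning over slowly. At roughly one turnover per minute, 50 nM enzyme makes about 1.5 µM UDP in 30 minutes, using 3% of the donor. UDP binds tightly and begins to compete, but donor remains in roughly thirtyfold excess. I expect modest slowing at most, which would slightly understate a wild-type advantage. The enzyme should still be working near its initial rate when I read it.

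A mutant molecule meets the same peptide with five fewer side chains to hold it. It could also be a poorer catalyst generally, but these substitutions lie outside the active site, so I think that less likely. A short acceptor that cannot reach the repeats would distinguish the two.

I'll therefore run the plan as written, first confirming linearity at 10, 20 and 30 minutes and keeping conversion below about 10%. I'll put both enzymes on each plate at matched concentrations, span roughly 0.2 to 5 times the apparent Km where solubility allows, subtract each enzyme's no-peptide blank, convert to UDP and fit each preparation separately. Then I'll compare apparent kcat/Km, using initial slopes if the mutant doesn't saturate. A reproducible fall in the mutant, with the short acceptor largely spared, means TAB1 glycosylation draws on these repeat contacts. Overlapping curves mean these asparagines contribute little for this peptide, while equal losses on both acceptors point to a general defect.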